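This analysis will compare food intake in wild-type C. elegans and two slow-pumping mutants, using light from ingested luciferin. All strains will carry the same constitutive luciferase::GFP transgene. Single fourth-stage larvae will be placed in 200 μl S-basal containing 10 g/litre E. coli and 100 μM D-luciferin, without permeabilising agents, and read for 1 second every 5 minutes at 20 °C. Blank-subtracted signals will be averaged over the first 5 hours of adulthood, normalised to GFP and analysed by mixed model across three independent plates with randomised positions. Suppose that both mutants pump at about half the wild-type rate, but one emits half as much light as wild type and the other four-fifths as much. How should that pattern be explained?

Pumping rate counts contractions, whereas your light signal follows how much luciferin is taken in. Intake depends on both the number of pumps and what each delivers, and mutations can affect these separately, so equal rates need not give equal signals.

One possibility is that 100 μM luciferin saturates the enzyme and compresses the differences. To turn a halving of intake into only a 20% loss of light, wild-type internal luciferin would need to be roughly three times the Michaelis constant. Without permeabilising agents, internal levels should be well below the bath concentration. More tellingly, the same saturation curve would apply to both mutants, so it could not give them different signals from equal intake. The proportional fall in the first also argues against it.

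Another is that the brighter mutant makes more light from the same intake. It would need about 1.6 times the yield. GFP normalisation accounts for enzyme abundance, provided you subtract autofluorescence, and aligning to adulthood removes most of the developmental difference. Slow feeders are unlikely to have enough extra ATP, and nothing you describe suggests a leaky cuticle. If that were suspected from the gene involved, unusually high light during the moult, when pumping stops, would reveal it.

The likeliest explanation is therefore that the mutants differ in intake per pump. The first takes in about a normal amount per contraction, so its intake halves. The second takes in roughly 1.6 times as much per contraction (0.8 divided by 0.5), perhaps through longer or fuller pumps, and partly compensates for its slow rate. That figure assumes the pumping rates hold in this liquid culture, so count them there if they came from agar plates. Because luciferin is dissolved and bacteria are trapped as particles, use labelled bacteria if you also want to claim that bacterial consumption is exactly four-fifths of normal.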